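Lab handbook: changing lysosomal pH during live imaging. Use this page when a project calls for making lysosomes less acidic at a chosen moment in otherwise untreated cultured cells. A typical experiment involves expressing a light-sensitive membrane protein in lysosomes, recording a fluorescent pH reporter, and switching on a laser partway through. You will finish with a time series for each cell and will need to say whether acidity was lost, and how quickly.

These traces arise from the combined action of the opsin and V-ATPase, the lysosome's own proton pump. An opsin's proton permeability therefore cannot tell you which way pH will move.

1. Choose mCherry-tagged lysosomal NpHR3.0, a chloride pump, to raise pH. The tempting alternative, proton-conducting ChR2, acidifies lysosomes unless V-ATPase is blocked, possibly because cation efflux makes pumping easier.
2. Coexpress lysosomal pHluorin, which brightens as pH rises and so shows the direction directly.
3. Record a baseline with dim 488 nm light, then stimulate at 594 nm to drive NpHR3.0. Expect progressive brightening over one to three minutes.
4. Subtract background and divide by the prestimulation value. This gives F/F0, which allows comparison between cells but needs calibration to yield pH units.
5. Use the lowest effective power, and confirm that equally illuminated tag-and-reporter controls stay flat, because light alone can alter fluorescence.
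6. Verify the direction in each new cell type, since these expectations come from HEK293T cells alone. If surprised, repeat with bafilomycin A1; a reversal implicates V-ATPase.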